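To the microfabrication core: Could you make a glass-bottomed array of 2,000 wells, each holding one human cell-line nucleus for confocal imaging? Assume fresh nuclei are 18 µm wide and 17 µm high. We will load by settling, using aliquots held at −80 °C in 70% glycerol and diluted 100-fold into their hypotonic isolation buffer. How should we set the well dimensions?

Reply: Your dimensions describe the material at one stage, and the wells will receive it at another. A treatment can leave changes that outlast its removal, so a close fit at the start may be a poor fit later.

Here the treatment is frozen storage in glycerol, after which nuclei can stay about a quarter narrower and a third shorter, even in their original buffer. Nobody knows why. Wells drawn for fresh nuclei would be oversized, inviting doublets and off-centre seating.

Please design for thawed nuclei. Provisionally multiply width by 0.74 and height by 0.67, giving about 13.3 and 11.4 µm, and only then add clearance. Those factors rest on one cell line, so before we order the mask, split a preparation and measure both dimensions on at least 20 fresh and 20 thawed nuclei, on glass in loading buffer. Send us the whole thawed distribution, since you may need more than one well size.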